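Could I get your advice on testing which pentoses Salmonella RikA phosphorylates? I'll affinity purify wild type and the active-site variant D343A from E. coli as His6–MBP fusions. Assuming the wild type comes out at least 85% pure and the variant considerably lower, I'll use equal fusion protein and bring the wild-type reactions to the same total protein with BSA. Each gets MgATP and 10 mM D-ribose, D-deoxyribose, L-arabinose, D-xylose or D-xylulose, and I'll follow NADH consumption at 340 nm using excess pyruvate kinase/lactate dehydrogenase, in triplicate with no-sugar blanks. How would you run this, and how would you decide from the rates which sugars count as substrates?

Each ADP formed costs one NADH, so the slope reports all ATP turnover. No-sugar blanks remove background ATPase activity, while D343A reveals sugar-dependent activity from contaminants or the coupling mix. Being dirtier, it should be a conservative control.

Could BSA, present only with wild type, distort that? It has no kinase activity and won't appreciably deplete 10 mM sugar or millimolar MgATP. It might stabilise RikA slightly, but that wouldn't turn a non-substrate into a substrate, and it's in the matching blanks too. I'd keep it.

I'd use pH 7.5 buffer with roughly 2 mM ATP, 10 mM MgCl2, 50 mM KCl, 1 mM phosphoenolpyruvate and 0.2 mM NADH. Record a baseline, add sugar and take the initial linear slope. Subtract each preparation's own blank and convert using 6.22 per mM per cm.

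Count a sugar as a substrate when its corrected wild-type rate clearly exceeds both zero and the corrected D343A rate, beyond replicate scatter, and doubles with twice the enzyme. Sugars giving similar rates with both proteins don't qualify. Rank the positives by activity per milligram of fusion at 10 mM.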